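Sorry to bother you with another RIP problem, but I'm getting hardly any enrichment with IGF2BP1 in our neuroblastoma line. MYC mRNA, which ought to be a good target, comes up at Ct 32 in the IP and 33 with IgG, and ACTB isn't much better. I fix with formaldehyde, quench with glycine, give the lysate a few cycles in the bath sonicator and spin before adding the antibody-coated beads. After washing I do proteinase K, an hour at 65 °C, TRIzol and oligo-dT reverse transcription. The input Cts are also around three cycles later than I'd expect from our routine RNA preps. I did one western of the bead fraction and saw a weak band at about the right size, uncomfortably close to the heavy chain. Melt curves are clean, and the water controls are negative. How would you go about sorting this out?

I'd first establish whether you're pulling down much IGF2BP1. Poor capture is my leading suspect, with inefficient reverse transcription on top. Late inputs suggest an RNA problem, but that alone wouldn't usually make IP and IgG so similar.

Run fixed and unfixed cells side by side, and blot matched proportions of cleared input, pellet and unbound material, plus the eluate. Use a light-chain-specific or conformation-specific secondary and include an antibody-only bead lane, because your current band could be heavy chain. Heat fixed samples for 20 minutes at 95 °C before loading.

If the protein stays unbound only after fixation, the epitope is probably masked, so reduce the formaldehyde or change antibody. If it stays unbound in both, check bead compatibility and try a RIP-validated antibody at about 5 µg per mg of lysate. If it's in the pellet, fix less and sonicate in RIPA with 0.1% SDS. I'd start at 0.1% formaldehyde for ten minutes, with 0.3% for comparison.

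Switch to random hexamers and amplicons of 70 to 120 bases regardless, since fragmentation and residual adducts both penalise oligo-dT priming. You can test this now on leftover input RNA. If the Cts remain late, check that your proteinase K digestion contains 0.5 to 1% SDS, include RNase inhibitor during lysis and capture, and add glycogen to the precipitation.

Also look at the input Ct for MYC itself. Many neuroblastoma lines, especially MYCN-amplified ones, express very little, and MYCN may be your better positive control. ACTB is also an IGF2BP1 target, so its weak enrichment points to a technical problem. Compare percent input for both against an abundant unlikely target, such as a mitochondrial transcript. I'd want at least five- to tenfold over IgG, with clearly less for the negative.

If fixed samples still fail, go native, with mild NP-40 lysis, no sonication and a two-hour capture. IGF2BP1 complexes generally survive well, although some reassortment after lysis is possible.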